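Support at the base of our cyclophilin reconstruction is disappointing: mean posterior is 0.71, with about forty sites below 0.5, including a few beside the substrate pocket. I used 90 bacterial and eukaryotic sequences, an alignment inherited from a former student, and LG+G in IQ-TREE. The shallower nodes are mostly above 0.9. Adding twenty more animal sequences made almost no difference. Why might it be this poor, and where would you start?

Most likely, long branches around the base leave little information about that node. Extra animals mainly inform shallow nodes, which explains why they didn't help. I'd consider these causes:

1. Deep lineages are undersampled. Add diverse protists and bacterial phyla to break the long branches, and thin sequences above about 90% identity.
2. The inherited alignment is faulty. Remove fragments, targeting peptides and extra domains, realign with MAFFT L-INS-i, and check the pocket loops against structures.
3. The node is poorly defined. Cyclophilins include ancient paralogues and organellar forms, so check subfamily membership, rooting and basal support with 1,000 ultrafast bootstraps.
4. LG+G fits poorly. Run ModelFinder and also try LG+C20+F+G, judging by fit, because a better model can lower posteriors.

Start with the alignment, since that takes only an afternoon. Mark the forty weak sites on the old and new versions. Clusters in gappy or shifting regions suggest misalignment, while scatter through well-aligned columns suggests limited signal. IQ-TREE treats gaps as missing data, so remove positions inferred absent from the ancestor and recalculate the mean. That alone may improve it.

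Some uncertainty will survive at this depth. Make both the most probable ancestor and a version carrying every runner-up residue above 0.2, then test the pocket alternatives individually. If they behave alike, your conclusions can stand despite the 0.71.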